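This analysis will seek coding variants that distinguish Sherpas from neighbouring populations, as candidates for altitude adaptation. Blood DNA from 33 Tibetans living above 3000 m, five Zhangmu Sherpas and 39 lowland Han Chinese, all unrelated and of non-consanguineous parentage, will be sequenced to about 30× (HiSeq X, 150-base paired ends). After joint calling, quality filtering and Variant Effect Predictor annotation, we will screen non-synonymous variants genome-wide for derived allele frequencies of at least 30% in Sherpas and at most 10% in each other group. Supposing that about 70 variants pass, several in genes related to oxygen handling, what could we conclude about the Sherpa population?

Let's start with what the filter actually counts. Five Sherpas give us ten chromosomes, so 30% means seeing an allele three times. Three heterozygous people are enough. At 30× those genotypes should mostly be right, but how often would we draw them if Sherpas had exactly the same allele frequencies as their neighbours?

An allele at 5% in everyone appears at least three times in ten chromosomes about 1% of the time, and it usually stays under our limit in both other groups. At 10%, it reaches three copies about 7% of the time and passes both other limits about a quarter of the time, giving nearly 2%. Across frequencies of about 2 to 15%, we therefore have a pass rate near 1%, applied to roughly ten thousand non-synonymous variants. That gives us on the order of a hundred hits with no population difference at all. Chance would need to supply only dozens to undermine our list, and it could easily supply all 70.

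Do the oxygen-related genes rescue it? Depending on our definition, several hundred to a thousand of our 20,000 genes touch hypoxia, blood, vessels or respiration. We would expect roughly two to four in a random list this long. Even a real frequency difference could reflect drift in a small population, so it would not by itself establish adaptation.

We could conclude only that these variants were common in these five people. About 70 hits is compatible with sampling noise and establishes neither Sherpa enrichment nor altitude adaptation. Some may be real, but we should expect most frequencies to fall towards those of the neighbours in a new sample. We can gauge the background by repeatedly relabelling five individuals as Sherpas and rerunning the screen, then genotype the candidates in several dozen independent Sherpas before testing the survivors for selection.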